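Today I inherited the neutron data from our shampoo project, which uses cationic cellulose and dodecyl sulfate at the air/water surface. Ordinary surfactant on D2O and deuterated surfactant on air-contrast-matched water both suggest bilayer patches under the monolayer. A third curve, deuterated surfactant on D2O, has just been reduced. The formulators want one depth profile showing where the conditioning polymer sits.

A quick fit with everything shared could put the polymer in the wrong place. If the third sample has fewer patches, the optimizer may distort the monolayer's bound polymer to compensate. Coverage can change with isotopic composition, from around 40% to unresolved, however well two other curves agree. Whether cellulose does this is unknown, so I need to test it.

I'll simulate each contrast from no patches to more than the present estimate. My zero case loses the bilayer and its underlying cellulose but retains the cellulose on the monolayer.

Next I'll tie the chain, headgroup and bound-polymer parameters, with equal moles of chains and heads. The deeper layers get common thicknesses, while their volume fractions float for each curve, down to zero. Unless that clearly improves on the fully tied fit, I'll tie them again.

A deuterated bilayer almost matches D2O, so the third curve sees patches mostly through their polymer. I would report zero as "no extended structures resolved" and request repeat films and ellipsometry on each composition before promising a single profile.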